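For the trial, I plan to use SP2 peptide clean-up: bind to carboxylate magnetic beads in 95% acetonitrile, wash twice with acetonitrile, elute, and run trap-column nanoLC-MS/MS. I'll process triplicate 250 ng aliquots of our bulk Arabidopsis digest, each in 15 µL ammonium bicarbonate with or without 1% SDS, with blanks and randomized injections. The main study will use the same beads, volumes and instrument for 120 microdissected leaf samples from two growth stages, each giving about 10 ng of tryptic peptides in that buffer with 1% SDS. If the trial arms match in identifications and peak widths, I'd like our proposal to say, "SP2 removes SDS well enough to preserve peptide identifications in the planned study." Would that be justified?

I have 15 µL of 1% SDS in both the trial and the study, which is 150 µg of detergent per sample. The beads, volumes and washes also match, so the trial presents the right detergent load. Blanks and randomized injections cover carryover and drift. I can't count on the trap column to remove leftover SDS, since it is retained on reversed phase, but the trial includes that same exposure.

What differs is the peptide, at 250 ng against about 10 ng. That takes the SDS-to-peptide mass ratio from 600 to 15,000. If a similar amount of SDS survives the washes, each study sample has 25 times more residue relative to its peptide. At 250 ng, many precursors could lose some signal to suppression and still be identified, whereas at 10 ng more will sit near the detection limit. Matching peak widths would reassure me about chromatography, but would not exclude that suppression.

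I also need to consider recovery. If SDS interferes with binding, or beads and tubes retain a few nanograms, the loss could be invisible in identifications at 250 ng and serious at 10 ng. I don't know that either happens, but this trial could pass even if they did.

Could I just inject a 10 ng equivalent of the trial eluate? That would cut the residual SDS 25-fold as well, and the binding would still have happened at high input, so it would miss both risks. The peptide has to be reduced before clean-up, which only requires diluting the bulk digest.

I therefore wouldn't write the sentence on the strength of the 250 ng trial. I'd run the same triplicate comparison with 10 ng in 15 µL, with and without 1% SDS, injecting the same fraction as planned for the leaf samples. If the arms then match in peak widths and identifications, at a depth useful for comparing the growth stages, I'd put the sentence in the proposal.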